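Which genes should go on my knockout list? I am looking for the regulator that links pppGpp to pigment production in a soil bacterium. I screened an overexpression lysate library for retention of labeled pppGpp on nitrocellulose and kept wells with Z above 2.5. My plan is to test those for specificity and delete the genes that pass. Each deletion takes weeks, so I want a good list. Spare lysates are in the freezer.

Before choosing deletions, rescreen the entire library with 100 µM unlabeled GTP. Your regulator could be among the rejected wells, because GTP-binding proteins also capture pppGpp and can inflate the plate's standard deviation. GTP should quiet them and let selective binders stand out. Testing only existing hits cannot recover a missed protein.

Score each pass separately by plate, and keep wells above 2.5 in either, since genuine targets may bind both nucleotides. Check raw signals and confirm binding with purified protein before deleting anything. How often this adds targets is still unknown.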